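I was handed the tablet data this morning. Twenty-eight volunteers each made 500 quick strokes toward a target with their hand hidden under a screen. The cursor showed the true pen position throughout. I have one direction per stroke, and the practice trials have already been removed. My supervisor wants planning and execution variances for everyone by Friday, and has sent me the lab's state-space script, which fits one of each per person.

Do I need planning noise to change across trials? That matters when a perturbation drives up the fast learning state. Its noise variance then appears to grow as s² + κ²x_f², and a constant fit mislabels the excess as execution noise.

But this cursor always showed the true position. With nothing to adapt to, the fast state x_f stays near zero, and the extra term has little to contribute. I will run the script as it stands, maximize each person's Kalman likelihood, check the residuals as usual, and report the two constant variances.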